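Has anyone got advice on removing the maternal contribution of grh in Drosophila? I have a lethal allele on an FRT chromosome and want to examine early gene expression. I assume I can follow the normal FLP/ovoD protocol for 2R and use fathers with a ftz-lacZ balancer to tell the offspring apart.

You would get essentially no mothers, because the standard 2R ovoD chromosome is lethal over grh, probably from an insertion there. Put your allele over a matching FRT ubi-GFP chromosome with hsFLP, heat-shock the larvae, and mate the adult females to non-GFP males. Hand-sort before fixation, keeping the few GFP-negative embryos, which come from mutant germline clones. Also, ftz-lacZ may go undetected without maternal Grh, so missing stripes do not prove a zygotic null. If much less than half stain, validate another marker or report that genotype as unknown.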